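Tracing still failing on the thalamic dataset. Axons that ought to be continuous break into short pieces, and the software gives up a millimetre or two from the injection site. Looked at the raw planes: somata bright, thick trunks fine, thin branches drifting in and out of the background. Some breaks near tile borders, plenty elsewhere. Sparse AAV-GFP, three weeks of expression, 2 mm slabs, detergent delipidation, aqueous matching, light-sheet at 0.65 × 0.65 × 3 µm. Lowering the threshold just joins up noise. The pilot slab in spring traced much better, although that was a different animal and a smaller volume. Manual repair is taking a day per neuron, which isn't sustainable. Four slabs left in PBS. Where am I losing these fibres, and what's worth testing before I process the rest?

Your thin branches are most likely too close to background in the raw images, so I'd fix the signal before tuning the tracer. In order, I'd suspect:

- There is too little GFP, through weaker expression or losses during clearing, storage and a long scan. Fibres would be faint even near the surface. Shorten delipidation and image promptly, or stain with far-red anti-GFP. Adding 1% (w/w) EDTP (Quadrol) to the matching solution, mounting gel and imaging bath can also brighten GFP and slow fading.
- Clearing or index matching is incomplete, making fibres blur with depth. Equilibrate longer in fresh medium, check its index, and extend delipidation if haze remains.
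- The sheet is too thick or the steps too coarse. Try a thinner sheet, 1 to 1.5 µm steps and longer exposure. Cropping the field and restitching with 15 to 20% overlap should reduce border breaks.

First compare shallow and deep fibres against the pilot's raw planes, along with days spent in detergent and matching medium. Check whether late tiles are dimmer than early ones, which suggests fading. Ignore somata, which stay bright despite substantial losses. Then rescan one troublesome region with the finer settings. If it traces, change the acquisition.

Otherwise, cut three axon-containing pieces from your least valuable slab and compare native GFP, native GFP with EDTP, and anti-GFP, scoring breaks per millimetre. EDTP's benefit in your medium is uncertain, so allow about a day to equilibrate, recheck the index, and image both native pieces before and after a full-length run. My bet is on staining. For whole slabs, allow one to two weeks with a conjugated nanobody, falling back on 500 µm sections if penetration fails. Meanwhile, keep the others dark at 4 °C with 0.02% azide.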